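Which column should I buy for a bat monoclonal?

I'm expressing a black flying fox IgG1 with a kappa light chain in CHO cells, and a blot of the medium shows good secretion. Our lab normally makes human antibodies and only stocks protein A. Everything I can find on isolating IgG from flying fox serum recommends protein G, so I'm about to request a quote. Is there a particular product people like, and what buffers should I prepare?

Use the protein A you already have. Recombinant black flying fox IgG1 comes off either resin as functional antibody. The recommendations you found concern serum, which may include other subclasses, and they don't necessarily transfer to a single cloned one. Protein G would also typically mean more acidic elution.

Apply clarified medium, wash in 25 mM Tris, 25 mM NaCl, pH 7.4, and elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise straight away and move it into PBS.

The evidence is limited and doesn't establish equal capacity, so blot your load, flow-through and eluate for heavy chain. Free light chain in the flow-through is no cause for alarm. Request that quote only if lots of intact antibody fails to bind on an underloaded column.

Look for roughly 50 and 25 kDa bands after reduction, a human IgG1-like size-exclusion peak, and antigen binding with a secondary you've verified. If you change subclass or species, first compare the Fc's protein A and G contact residues with human IgG1.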